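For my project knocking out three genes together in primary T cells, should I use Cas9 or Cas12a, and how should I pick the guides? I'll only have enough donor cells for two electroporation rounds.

I'd use Cas9 as ribonucleoprotein (RNP), because guides already validated in T cells exist for many genes and you have little room for screening. Use round one to choose guides and round two for the real experiment.

1. Pick two or three guides per gene, favouring published ones, then CRISPick's top candidates. Target early coding exons shared by all isoforms, and avoid common SNPs and close off-target matches. Order chemically modified sgRNAs.
2. Activate cells with CD3/CD28 for 48 to 72 hours and remove any beads. Use about a million cells per 20 µL well, with P3 buffer and EH-115 on a Lonza 4D.
3. Complex each guide separately, starting at 40 pmol Cas9 and 80 to 100 pmol sgRNA.
4. In round one, test guides singly alongside a mock and your best-guess triple. If cells are tight, test them as three-gene pools.
5. Sequence each locus at day three and check protein at days five to seven. Combine the winners in round two, with a control cutting a safe locus.

Three guides at 90% knockout give roughly 73% triple knockouts, so plan to sort or enrich if you need purity.

An enhanced AsCas12a is a good alternative if your lab already has it working or the targets are AT-rich. Both nucleases can cause translocations, so for therapeutic work I'd favour base editing.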